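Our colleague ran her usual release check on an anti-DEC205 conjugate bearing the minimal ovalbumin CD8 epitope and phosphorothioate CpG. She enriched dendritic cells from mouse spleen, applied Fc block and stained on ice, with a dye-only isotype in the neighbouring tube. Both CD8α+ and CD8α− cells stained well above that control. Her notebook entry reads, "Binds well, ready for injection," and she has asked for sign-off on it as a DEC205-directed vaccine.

Sign-off should wait, because CD8α− cells have little DEC205 and their staining needs explaining. Both the short epitope and CpG can bind dendritic cells independently of the antibody, despite cold and Fc block. Her isotype carries neither.

The most useful addition is an isotype with matching cargo, which may prove nearly as bright as her vaccine. She should run both beside cargo-free anti-DEC205 at a titrated, subsaturating concentration, trying 30 nM first. A quarter of an hour beforehand, cells should receive unlabelled anti-DEC205 at 100 µg/ml, unbiotinylated epitope at 15 µM or non-stimulatory phosphorothioate oligonucleotide at 5 µM. Mixtures matter too, as CpG binding could hide the peptide's contribution. Each subset's loss of median signal should be expressed as a share of its unblocked signal above background.

If the epitope contributes, a longer peptide or preferably a whole-antigen fusion should help, although coupled CpG can spoil selectivity again. This advice rests on limited, mainly qualitative evidence, so any rebuild needs the same checks. She should also compare in vivo uptake and priming with the loaded isotype, which could even outperform her current vaccine.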